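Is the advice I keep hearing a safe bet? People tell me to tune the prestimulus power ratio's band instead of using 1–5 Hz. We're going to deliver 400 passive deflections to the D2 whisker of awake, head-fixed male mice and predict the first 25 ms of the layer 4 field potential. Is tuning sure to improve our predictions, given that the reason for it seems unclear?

Yes, you can plan on an improvement, though its size in any one recording isn't guaranteed. For early responses to passive deflections in awake mouse barrel cortex, 1–5 Hz understates predictability, and tuning raises held-out variance explained by about half. Most variability will remain unexplained.

The wider band may capture differences between quiet and active wakefulness, or it may indirectly track gamma activity or movement. The gain holds either way.

Work from one channel near layer 4, without filters that push the response backward, and save 120 trials for testing. Subtract onset voltage, summarize the responses with two principal components, and group their weights into quintiles. Predict the quintile means with a Gaussian-kernel support vector machine given two inputs. The first is mean voltage in the last 10 prestimulus milliseconds minus the −1000 to −200 ms mean. The second is candidate-band power divided by 1–50 Hz power in the prior 2 s.

Let five-fold cross-validation choose each recording's band, from 1–5 up to 1–40 Hz, and report its score on the 120 test trials against shuffled labels.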